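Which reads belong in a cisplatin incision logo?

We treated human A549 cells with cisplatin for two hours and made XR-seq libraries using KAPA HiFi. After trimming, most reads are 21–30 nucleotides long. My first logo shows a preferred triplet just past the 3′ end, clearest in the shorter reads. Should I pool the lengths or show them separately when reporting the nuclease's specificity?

Best answer: Compare that triplet with the start of your 3′ adapter before reporting anything. Your enzyme can amplify unligated fragments when the primer binds a lookalike stretch of insert. Trimming then erases that stretch, so the read stops too close to the adduct and its flank imitates specificity.

Plot the frequency of strand-oriented downstream matches to the adapter's first three bases against length. Chance is their three background frequencies multiplied together. An excess peaking in short reads suggests mispriming, though it cannot prove it for any one read. In that case, remove matches at every length and from your background, then rebuild the logo.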